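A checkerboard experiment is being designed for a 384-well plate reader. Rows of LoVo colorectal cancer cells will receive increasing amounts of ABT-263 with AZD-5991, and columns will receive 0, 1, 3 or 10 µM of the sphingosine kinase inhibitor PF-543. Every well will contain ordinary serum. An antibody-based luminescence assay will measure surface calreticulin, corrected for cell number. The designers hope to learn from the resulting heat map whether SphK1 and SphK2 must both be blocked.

**Would strong enhancement at 10 µM show that both are needed?**

It would not, since micromolar PF-543 inhibits the two together. In another line, DLD-1, the SphK1-selective dose of 100 nM boosts calreticulin from these drugs by approximately 40% in delipidated serum, probably without involving SphK2. If LoVo does likewise, the grid starts too high to reveal it.

**How should the plate change?**

Use columns of vehicle, 100 nM and 5 µM, the last as a positive control, and retain a row without death drugs. Duplicate the grid in 5% ordinary and 5% delipidated serum from one lot, because the need for lipid removal is still an open question. After 20–24 hours, pick rows with similar, submaximal signals in the two sera. Divide each inhibitor well by its own row's vehicle well.

**What justifies naming an isoform?**

Genetic confirmation does. Take forward a serum in which 100 nM works, favoring the ordinary one, and knock down each kinase. Name the one whose removal imitates PF-543 and leaves it almost nothing more to do.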